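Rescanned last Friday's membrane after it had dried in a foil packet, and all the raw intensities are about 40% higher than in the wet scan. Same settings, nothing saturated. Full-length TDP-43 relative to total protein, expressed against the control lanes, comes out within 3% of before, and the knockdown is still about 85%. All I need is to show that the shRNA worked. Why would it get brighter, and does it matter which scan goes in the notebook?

Nothing is wrong, and either scan shows that your shRNA worked. Fluorescent membranes commonly get brighter as they dry, because water quenches many of the dyes and drying changes how the membrane scatters light. The effect is roughly uniform across the blot, so it cancels when you normalise and compare with control lanes. That is why your raw intensities rose by 40% while the result moved by less than 3%, which is negligible beside an 85% knockdown.

I'd use the original wet scan as the record, since you have already analysed it, and keep both raw files. Add a line such as "Rescanned dry at the same settings; raw signal about 40% higher, normalised values within 3%, knockdown about 85% in both." Take all the numbers for any comparison from one scan, and count the two scans as a single experiment.

There is no need to repeat anything on this account. For future blots, scan consistently wet or consistently dry, keeping the membrane wet if you plan to strip and reprobe. This one can stay in its foil, where the signal should last for months.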